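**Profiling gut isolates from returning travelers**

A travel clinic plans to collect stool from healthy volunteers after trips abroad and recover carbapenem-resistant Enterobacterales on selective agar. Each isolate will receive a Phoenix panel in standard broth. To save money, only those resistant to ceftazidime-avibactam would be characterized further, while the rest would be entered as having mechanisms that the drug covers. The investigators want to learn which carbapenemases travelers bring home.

A susceptibility reading records growth in one particular broth, so it reflects the medium as well as the organism. Metallo-β-lactamases (MBLs) are unaffected by avibactam but require zinc, of which standard Phoenix broth supplies about 0.02 mM. That is too little for some MBL-producing Enterobacterales to test resistant, although other features of the method also count. The susceptible share of gene carriers runs from zero to around one in four, and where a new collection falls has to be measured. Characterizing only resistant isolates therefore risks missing imported MBLs. Broth microdilution is an incomplete safeguard, since it too misses some VIM producers.

The essential step is to test every carbapenem-resistant isolate for the MBLs NDM, VIM and IMP, alongside the other carbapenemases of interest. Use PCR or, where it is unavailable, try a lateral flow assay first. Record MBL-negative isolates as usual, within the assay's coverage. For positives, mark any susceptible reading as unreliable and notify any treating clinician.

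Next, establish activity with the EDTA-modified carbapenem inactivation method. Incubate 10 µg meropenem disks for four hours in paired tryptic soy broth suspensions of the isolate, one with 5 mM EDTA. Place them on an E. coli ATCC 25922 lawn and read after 18 hours of incubation. A working MBL gives little or no zone without EDTA and a zone at least 5 mm larger with it.

Carriers lacking this pattern remain flagged. Consider concealment by an accompanying serine carbapenemase, sequence for a damaged gene, and confirm any damage to rule out sequencing error.

Zinc's role in an active producer can optionally be examined by retesting with and without several doses of zinc sulfate from 0.0682 to 0.1706 mM, including replicates, control strains and growth controls. On Phoenix, most previously susceptible producers then read resistant, and the remainder still count as producers. Supplemented values are unvalidated for routine reporting.

The clinic should budget for gene testing of all its carbapenem-resistant isolates and assign mechanisms from the gene and activity results.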